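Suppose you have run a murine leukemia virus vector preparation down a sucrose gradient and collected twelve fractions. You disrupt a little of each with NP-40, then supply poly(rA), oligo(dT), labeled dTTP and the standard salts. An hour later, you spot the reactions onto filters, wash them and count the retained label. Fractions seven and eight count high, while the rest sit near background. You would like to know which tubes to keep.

Keep seven and eight. When would we distrust low counts from a mix this simple? We would worry if melittin-permeabilized particles had to copy their own RNA inside their cores, because that takes millimolar ribonucleotides, even with dNTPs and the core stabilizer IP6 present. But you freed the polymerase with detergent and handed it a template, and it copies that without either supplement. So read the counts as usual. Subtract the blank, check that you are within the linear range, plot counts against fraction number, and pool the peak.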